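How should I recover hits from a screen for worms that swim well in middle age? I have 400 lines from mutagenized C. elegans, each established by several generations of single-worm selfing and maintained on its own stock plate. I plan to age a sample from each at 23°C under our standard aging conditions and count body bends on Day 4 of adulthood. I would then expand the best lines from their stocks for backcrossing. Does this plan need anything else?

Your recovery plan is fine. Fertility becomes a concern when the very hermaphrodites scored on Day 4 must produce the next generation. They have little self-sperm left and need young males, and a one-day FUdR pulse at the onset of adulthood can improve their yield. You have a breeding stock of every line, so the scored animals never need to reproduce. Run an ordinary aging assay.

1. Keep the stocks fed, labeled and free of drug, and freeze backups where practical.
2. Synchronize a sample from each line, including the unmutagenized parent in every batch.
3. At late L4, move the samples to your usual aging plates. If your standard method is continuous FUdR, leave them on it and treat the controls identically. Otherwise, transfer the adults away from their progeny daily.
4. On Day 4, place the worms in buffer, allow a fixed settling time, and count bends over a fixed interval. Score several animals per line without knowing their identity, then discard them.
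5. Return to the stocks of promising lines and repeat the measurement on independent cohorts. If you used FUdR, include a drug-free cohort to check that the phenotype does not depend on it.
6. Test young adults under conditions that leave room to detect better performance, so you can exclude lines that swim faster at every age. Measure lifespan and self-reproductive span as well if you want to separate preserved swimming from generally delayed aging.
7. Backcross confirmed lines using young animals from the stocks. Establish separate lines from the F2 of each cross, and score aged samples of those in the same way.

Repeated selfing has made your lines largely homozygous, so each stock should carry the mutations responsible for its sample's performance.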